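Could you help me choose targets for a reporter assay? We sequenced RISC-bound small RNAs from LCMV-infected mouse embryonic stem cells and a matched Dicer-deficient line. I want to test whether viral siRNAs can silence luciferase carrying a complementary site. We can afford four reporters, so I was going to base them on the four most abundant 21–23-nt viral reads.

Classify the reads before ranking them, or you may spend your reporters on RNAs Dicer never made. LCMV produces abundant terminal fragments marked by an untemplated 5′ G. Most are 20 nt, but the 21-nt forms could rank highly. They look largely Dicer-independent despite being recovered with RISC.

1. Remap 18–32-nt reads locally against mouse and full-length viral segments, counting multimappers once. Accept up to three soft-clipped bases as part of each read's length.
2. Mark reads that begin at either end of L or S with the added G. Look for a trailing C in reverse-strand records, and check whether your reference already contains the base.
3. Rank marked and unmarked 21–23-nt reads separately, per million host miRNA reads. Keep unmarked terminal reads, as they may be your best candidates.
4. Check for a peak near 22 nt on both strands, then choose abundant unmarked reads that decline in the Dicer-deficient line.

The G is suggestive evidence only, so examine the marked list in that line too before dismissing any of its members.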